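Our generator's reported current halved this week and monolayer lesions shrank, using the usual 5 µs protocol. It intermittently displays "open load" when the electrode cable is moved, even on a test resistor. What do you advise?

You most likely have a broken conductor or loose connector in the electrode cable. An open load that follows cable movement on a test resistor puts the fault in the electrical path, and a poor contact would explain both the lower current and the smaller lesions. Stop using that cable, and don't flex it while pulsing, because the break can arc.

1. Switch off, unplug and allow the generator to discharge as the manual specifies. Remove the cable and inspect both ends for loose pins, corrosion, scorching and cracked insulation.

2. Measure each disconnected lead end to end with a multimeter while flexing it, especially near the plugs. Expect a steady reading below about 1 ohm. Any jump confirms the fault, although a few surviving strands can pass this test.

3. Swap in a known good cable rated for your voltage. This is the quickest decisive check and probably the fix. Replace the old one rather than splicing it, and check any clips or adapters too.

4. Pulse a noninductive, pulse-rated resistor within the generator's load range. Current should match voltage divided by resistance, so 500 V across 100 ohms should give 5 A. If possible, confirm the amplitude and 5 µs width at the load with an oscilloscope and a suitably rated differential probe.

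5. If the fault persists with a good cable, suspect the output socket or its internal connection and send the generator for service. Don't open it, since the capacitors can retain a lethal charge.

Once the resistor reads correctly, run a few wells with your usual medium, volume and settings to confirm that current and lesion size are back to their earlier values.

Repeat the experiments done since the last normal current reading. You can't reliably rescale them, because an intermittent contact may have delivered something different on every pulse. Add strain relief to the new cable, keep a spare, and log a resistor reading before each session.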